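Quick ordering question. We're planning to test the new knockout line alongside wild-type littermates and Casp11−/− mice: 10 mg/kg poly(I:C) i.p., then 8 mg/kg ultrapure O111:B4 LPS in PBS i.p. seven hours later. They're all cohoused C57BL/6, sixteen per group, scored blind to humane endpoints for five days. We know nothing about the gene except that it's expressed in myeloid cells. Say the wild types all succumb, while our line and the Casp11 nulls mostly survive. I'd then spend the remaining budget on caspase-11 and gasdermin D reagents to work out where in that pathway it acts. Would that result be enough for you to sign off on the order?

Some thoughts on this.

Sixteen animals per group, blind scoring, littermates and cohousing make chance, observer bias and microbiota poor explanations for such a large survival difference. Ultrapure LPS limits the role of contaminating agonists. The inactive Casp11 allele carried by 129 strains would matter in a line derived from those cells, but not in one made directly on C57BL/6.

The harder issue is what survival identifies. This challenge is useful for showing that caspase-11 is required for death, and the Casp11 nulls would confirm that requirement. Placing an unknown gene in the same pathway needs the reverse inference, that anything protective must act on caspase-11 or gasdermin D. Yet death depends on a much longer sequence. Poly(I:C) must be sensed through TLR3 or MDA5, interferon must be produced and answered, LPS must reach the cytosol, and inflammation, coagulation and vascular failure must follow.

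A myeloid gene could plausibly act at any of those stages. Defective priming could mimic Casp11 deficiency with the pyroptotic machinery intact. Nor does priming remove TLR4 from these animals. It supplies another way to induce caspase-11, but at 8 mg/kg LPS, TLR4-driven cytokines such as TNF may still contribute enough that reducing them saves the mouse. None of the three groups separates these possibilities, and together they make a substantial risk that the reagents would address the wrong step.

A small macrophage experiment would discriminate much better. Prime knockout and wild-type cells with interferon, bypassing poly(I:C) sensing, then transfect LPS and measure LDH release, using Casp11 null cells as the reference. In parallel wells, measure interferon beta and TNF after poly(I:C) or extracellular LPS.

Survival alone would not justify signing off. Release the money if the knockout cells resist cytosolic LPS despite otherwise normal responses.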